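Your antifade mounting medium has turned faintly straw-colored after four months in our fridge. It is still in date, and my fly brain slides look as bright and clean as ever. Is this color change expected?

Yes, a faint straw color is common as antifade media age, usually from slight oxidation of the antifade agent. Since yours is in date and the slides are bright and clean, carry on using it.

Keep it tightly capped, dark and at the label temperature, and use a small working aliquot to limit air exposure. Replace it if it turns dark brown or cloudy, or if you notice higher background or faster bleaching.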